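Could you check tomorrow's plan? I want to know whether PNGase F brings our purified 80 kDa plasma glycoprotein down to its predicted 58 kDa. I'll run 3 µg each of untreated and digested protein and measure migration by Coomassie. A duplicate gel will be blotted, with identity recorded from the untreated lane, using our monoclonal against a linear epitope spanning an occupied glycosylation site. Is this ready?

You have a highly specific probe and two forms of its target, a combination in which one form can go unseen. Primers matched to one bacterial gene can overlook its divergent counterpart for much that reason. Your digested lane might likewise be blank on the blot, since PNGase F can stop an antibody binding across a glycosylation site, probably by turning asparagine into aspartate.

To mislead you, though, that signal would have to feed into your conclusion, and it doesn't. Identity comes from untreated protein, and size comes from Coomassie, which needs no epitope. Your expected product also runs well above the enzyme's own band near 35 kDa.

Go ahead as written. Confirm identity in the untreated lane, then read the stained digest against the ladder to see whether it reaches about 58 kDa.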